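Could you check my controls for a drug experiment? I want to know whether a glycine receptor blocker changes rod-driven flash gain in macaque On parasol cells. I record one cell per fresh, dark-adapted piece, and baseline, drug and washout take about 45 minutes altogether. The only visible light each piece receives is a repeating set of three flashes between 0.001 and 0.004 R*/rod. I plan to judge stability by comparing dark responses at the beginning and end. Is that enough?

Your tissue never sees a background, and its flash schedule stays the same throughout. The early and late dark blocks are therefore comparable, and your check is appropriate.

Dark responses become misleading when backgrounds come between them. Exposure appears to weaken a circuit nonlinearity that suppresses small responses, so later gain can rise enough to conceal rundown. With fresh pieces and only sparse photons from flashes, you have no such intervening exposure.

Go ahead and establish a steady baseline, apply the blocker, and wash until responses level off. For every trial, subtract the preflash baseline and divide the response by flash strength. Keep the three strengths separate, since gain in darkness depends on which one you use. Express the drug effect as gain during treatment divided by baseline gain.

Then compare washout with baseline against the trial-to-trial uncertainty. Incomplete recovery could mean either lingering drug or rundown, so include vehicle recordings of the same duration to show how much change time alone produces.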